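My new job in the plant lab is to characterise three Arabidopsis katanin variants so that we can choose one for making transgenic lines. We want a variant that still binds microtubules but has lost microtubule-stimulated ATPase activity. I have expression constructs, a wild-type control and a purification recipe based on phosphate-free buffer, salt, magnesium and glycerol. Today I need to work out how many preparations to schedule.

Four preparations would be the obvious answer, but I need eight per round. Katanin is an AAA-ATPase, and a variant's apparent defect might depend on whether nucleotide was present while I purified it. I cannot count on a quick ATP incubation to reset it. That concern rests on a single enzyme, so I will pilot it here before we spend months growing plants.

For wild type and each variant, I will separate the harvested cells into two lots. One will see 1 mM ADP from lysis through the final column, and the other will see the same buffers without it.

Bradford will give me yields without ADP's ultraviolet interference. Diluting fiftyfold leaves 20 µM ADP, which I will match across assays. I will record rates without microtubules and at saturation alongside the ratio, because raised basal activity alone can shrink fold stimulation. Binding and release need constant ATP too.

Our best candidate will bind yet remain unstimulated in both conditions, across independent preparations, while similarly prepared wild type responds.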